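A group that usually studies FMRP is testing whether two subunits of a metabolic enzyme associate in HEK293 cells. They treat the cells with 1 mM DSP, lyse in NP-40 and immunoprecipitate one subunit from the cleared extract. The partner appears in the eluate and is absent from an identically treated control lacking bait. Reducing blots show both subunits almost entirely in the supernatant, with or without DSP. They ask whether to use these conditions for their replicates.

Total bait equals soluble bait S plus pelleted bait P. Beads encounter only S, so the available fraction is S/(S + P), or 1/(1 + P/S). When DSP ties large RNA-protein assemblies together, P/S grows and recovery collapses. That is why an FMRP bait can need about 10 µM, a hundredth of the usual dose.

Here both subunits remain in the supernatant after treatment. P/S is therefore near zero, and the available fraction is near one, leaving nothing for a lower dose to rescue. The group should keep 1 mM DSP and run the replicates with the same controls.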